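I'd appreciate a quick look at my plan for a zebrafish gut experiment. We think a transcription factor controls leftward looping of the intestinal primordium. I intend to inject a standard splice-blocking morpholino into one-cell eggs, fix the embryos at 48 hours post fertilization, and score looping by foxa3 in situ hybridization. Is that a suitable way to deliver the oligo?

Yes, inject as planned. Delivery becomes a problem around 6–8 dpf, when injected oligo has mostly faded. At that age, a 20 µM bath can partially knock down genes in mid-intestinal enterocytes that take up swallowed fluid. Your endpoint is 48 hours, when injected morpholino is normally still active and the gut is not yet functional, so bathing offers no advantage. Titrate the injection, include control-injected siblings, and verify mis-splicing at fixation. Match embryos by stage and confirm any looping defect with a second oligo.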